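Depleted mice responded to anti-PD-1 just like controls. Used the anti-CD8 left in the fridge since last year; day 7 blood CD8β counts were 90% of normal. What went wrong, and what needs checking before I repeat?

The depletion failed. With CD8 counts at 90% of normal, these mice were effectively another anti-PD-1 group, so the experiment says nothing yet about CD8 dependence.

The old antibody is the first suspect, although sterile, concentrated stock often survives a year at 4 °C. Check whether it was diluted, repeatedly opened, cloudy or expired, and replace it regardless. Next comes a dosing error, so recalculate from that lot's concentration and confirm that the tube holds an in vivo depleting clone, such as 2.43 or YTS169.4. Then review the schedule and injections, since a single small dose can allow recovery. Near-normal counts in every mouse point to the reagent or dose, whereas a mix of depleted and undepleted mice suggests missed intraperitoneal injections. If you use an unusual strain, note that 2.43 recognizes CD8.2, which B6 and BALB/c both carry.

Before implanting more tumors, give three mice 200 µg of fresh antibody intraperitoneally and three an isotype control, then bleed on days 2 or 3 and 7. Add an old-vial group if you want to confirm the cause. You want at least 90 to 95% depletion by absolute count. Keep staining CD8β when depleting through CD8α, because bound antibody can mask the CD8α stain, and check that CD3-positive, CD4-negative cells fall too. If fresh antibody also fails, review the gating and have someone watch your injections, then try the other clone.

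For the repeat, give 200 µg three days and one day before the first anti-PD-1 dose, then twice weekly throughout. Include depleted and undepleted groups with and without anti-PD-1, since depletion alone can speed growth. Bleed every mouse before starting therapy, so you can catch a failure while it is still fixable, and again midway. Check spleen and tumor at the end, as tissue depletion can be less complete than in blood. Only if the response survives verified depletion would I look at CD4 or NK cells.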